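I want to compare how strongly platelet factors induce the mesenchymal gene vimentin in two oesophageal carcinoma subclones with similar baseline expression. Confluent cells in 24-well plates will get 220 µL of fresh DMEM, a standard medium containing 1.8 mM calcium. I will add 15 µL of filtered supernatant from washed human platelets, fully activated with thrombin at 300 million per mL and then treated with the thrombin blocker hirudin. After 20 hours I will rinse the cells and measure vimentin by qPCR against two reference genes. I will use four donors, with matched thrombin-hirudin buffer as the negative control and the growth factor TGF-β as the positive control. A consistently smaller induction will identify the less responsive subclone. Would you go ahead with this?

Adding platelet material to a calcium-containing medium makes me wonder first about clotting, since a fibrin film could change cell behaviour in the treated wells alone. But washing removes nearly all plasma fibrinogen and prothrombin, filtration removes the platelets, and hirudin blocks thrombin regardless of calcium. The little fibrinogen released from granules is then diluted about sixteenfold, so I see no credible route to a gel. Direct thrombin signalling to the carcinoma cells is blocked too, and the matched buffer covers any residual effect of either reagent.

That dilution raises the question of dose. Fifteen microlitres in a total of 235 is 6.4 percent, equivalent to the release from about 19 million platelets per mL. Platelets are rich in TGF-β, and I would expect this to supply something around a nanogram per mL, alongside other mediators. Much of it is latent, so the subclones might differ in activating it as well as in sensing it. Either would be a real difference in responsiveness to platelet factors, which is the question being asked. The positive control will show whether each subclone can induce vimentin at all, and 20 hours is reasonable for a transcript response.

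Could the supernatant contribute RNA that the buffer lacks? Small platelet vesicles may pass through a filter, but the cells are rinsed, and any remaining RNA from the equivalent of 4.5 million platelets should be trivial beside that of a confluent monolayer. Two reference genes further steady the normalisation.

Finally, the volume is modest, giving a depth of about 1.2 mm over 1.9 square centimetres. That keeps cells covered overnight in a humidified incubator, and treated and control wells share it. Similar baselines mean that fold changes will not be distorted by unequal denominators, while four donors test whether the ranking holds across preparations.

Yes, I would go ahead as planned. I am reasonably confident that a consistently smaller induction will identify the less responsive subclone under these conditions.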